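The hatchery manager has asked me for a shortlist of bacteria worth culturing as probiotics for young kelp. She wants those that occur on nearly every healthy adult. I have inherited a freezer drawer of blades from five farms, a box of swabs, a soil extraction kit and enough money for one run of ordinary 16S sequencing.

Chloroplasts carry 16S genes too. Swabbing would spill them from damaged cells, crowding out scarce bacteria and making consistent residents look patchy. So I will shake thawed pieces in sterile phosphate-buffered saline plus 1% detergent–enzyme biofilm remover (180 rpm, 25 °C, two hours), clear the debris (15 minutes, 300 × g) and pellet the suspended bacteria (10 minutes, 10,000 × g, 4 °C). Beads could add chloroplast DNA, so I will try QIAamp Fast DNA Stool, accepting low yield for fewer inhibitors. Evidence is limited, so I will check triplicates and blanks before shortlisting anything.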